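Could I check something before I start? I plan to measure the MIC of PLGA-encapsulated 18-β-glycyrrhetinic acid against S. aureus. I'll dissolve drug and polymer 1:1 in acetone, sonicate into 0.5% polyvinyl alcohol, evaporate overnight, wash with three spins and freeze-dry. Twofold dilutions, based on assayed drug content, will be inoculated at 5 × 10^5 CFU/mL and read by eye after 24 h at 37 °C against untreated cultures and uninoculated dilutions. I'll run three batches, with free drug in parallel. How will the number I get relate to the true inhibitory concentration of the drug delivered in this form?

Let's ask what our test wells contain that their comparators don't. Against untreated cultures, we have added polymer, which scatters light and releases acid. If inhibition takes roughly tens of micrograms of drug per millilitre, we have a similar amount of polymer. Even complete hydrolysis would give only around a millimolar of acid, and little occurs in 24 hours, so the broth should absorb it.

Does the cloudiness cancel against our uninoculated dilutions? It won't exactly, since bacteria may clump with particles. But to shift the endpoint, that difference must hide or mimic obvious growth, and haze at these concentrations should be modest beside a grown S. aureus culture. We can plate any ambiguous wells.

Against free drug, we differ in how much is dissolved. Assaying content corrects for washing losses, but counts drug still inside particles. At 1:1, it may also count drug crystals that pellet with them. Slow release could raise the MIC by several dilutions, but that is a real property of this preparation. Crystals matter if we credit a difference to encapsulation, so we should check by polarised microscopy or powder diffraction before making that claim.

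We should therefore get a fair 24-hour MIC for the preparation, within about one twofold dilution, expressed as total drug. The dissolved concentration the bacteria experience will probably be lower. We can report our number beside the free-drug MIC, with a matched solvent control for the latter.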